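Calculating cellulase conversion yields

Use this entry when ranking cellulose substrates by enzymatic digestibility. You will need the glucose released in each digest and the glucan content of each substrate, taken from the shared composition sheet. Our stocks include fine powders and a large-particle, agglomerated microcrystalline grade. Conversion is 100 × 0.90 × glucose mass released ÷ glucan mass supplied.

The sheet's values come from hydrolysis after an hour in 72% sulfuric acid. Agglomerated grades may dissolve incompletely, understating glucan and inflating conversion.

1. Check polymer totals against dry mass, because crystallinity gives little warning.
2. Ball-mill and dry low-recovery grades, then swell for four hours at room temperature so acid can penetrate.
3. Run one hour alongside, because four is provisional. Expect higher glucose with stable xylose and mannose if dissolution was incomplete.
4. Recalculate conversion from the verified glucan. Record unexplained mass, since several percent may remain.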